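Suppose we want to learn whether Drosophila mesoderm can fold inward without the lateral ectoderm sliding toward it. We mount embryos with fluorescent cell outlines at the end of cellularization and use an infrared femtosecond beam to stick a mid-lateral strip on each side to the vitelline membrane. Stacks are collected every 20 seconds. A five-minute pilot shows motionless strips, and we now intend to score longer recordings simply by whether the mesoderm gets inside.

A motionless strip demonstrates attachment only while the tissue would otherwise be moving. The procedure follows from that fact.

First, consider the timing. Lateral ectoderm hardly moves as the furrow starts. Its ventral shift of roughly 35 μm begins about six minutes after ventral cells lose 20% of their apical area. Before then, strong and weak bonds look alike, so the pilot cannot separate them.

Second, consider the bond. The laser presumably fuses cells to the stationary membrane, so it should work best where they touch. In practice, focusing at that interface holds tissue throughout invagination. Focusing just 2–5 μm below the tissue surface gives initial resistance, then detachment and more normal movement.

Third, consider the score. A deeply treated embryo can break free and then invaginate. Endpoint scoring would suggest that lateral movement was unnecessary, although it had actually resumed.

These points lead to five steps.

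1. Focus on the apical surface, as close to the membrane as possible. This choice matters most.
2. Start with a 1,030 nm, 50 MHz laser and 40 ms exposures, with about 200 mW at the filled back aperture of a 1.1 NA water objective.
3. Lay each row parallel to the anterior–posterior axis, refocusing as the egg curves. Allow 12–20 seconds for 150 μm.
4. Record all of invagination and make a kymograph across each row. Resumed ventral motion marks release.
5. Count an embryo as held on both sides only while t < min(tL, tR), where tL and tR are the left and right release times. If neither side releases, use the whole recording.

While both rows hold, expect apical constriction without internalization. No measured curve links depth to holding time, and tissue can also tear away, so confirm attachment in each embryo. If rows release, correct their depth first.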